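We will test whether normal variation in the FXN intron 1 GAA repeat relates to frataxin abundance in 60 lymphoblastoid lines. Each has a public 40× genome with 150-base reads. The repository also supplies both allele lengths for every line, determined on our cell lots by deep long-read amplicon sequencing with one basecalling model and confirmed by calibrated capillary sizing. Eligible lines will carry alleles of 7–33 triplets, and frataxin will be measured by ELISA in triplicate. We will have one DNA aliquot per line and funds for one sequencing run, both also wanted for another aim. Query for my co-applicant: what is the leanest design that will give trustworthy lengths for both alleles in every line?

The case for sizing FXN repeats afresh comes largely from Friedreich ataxia, where alleles run to hundreds of triplets, exceed short reads, amplify poorly and can change in culture. Our alleles are 7–33 triplets, or just 21–99 bases. At that size both should amplify readily, and substantial instability is unlikely. The repository also measured our own cell lots, which removes the main worry about relying on somebody else's genotypes.

Could its lengths still be wrong? Long reads can miscount a GAA tract, and PCR adds stutter, but deep coverage limits random error and a single basecalling model avoids shifts between software versions. A consistent basecalling bias would survive both, yet calibrated capillary sizing measures length by a different physical principle and confirms the calls.

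Both methods do use PCR, so a primer-site variant or a large expansion could hide one allele and make a line look homozygous. That should be rare, and nothing here points to it. Another amplicon run would also have much the same weakness, so it would buy little reassurance for the DNA spent.

The public genomes cost no material, and 150-base reads can span these repeats. However, fewer reads will cover the longest alleles with useful flanking sequence, particularly as the repeat sits within an Alu element. Calling lengths from them would add a weaker measurement to two that already agree. Our association is much more likely to be limited by variation in frataxin and by having only 60 lines than by residual sizing error.

Let's use the repository's two allele lengths for every line as supplied, with no new sequencing or genome reanalysis. I am confident they are accurate enough for this study. The DNA aliquots and the sequencing run can go entirely to the other aim.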